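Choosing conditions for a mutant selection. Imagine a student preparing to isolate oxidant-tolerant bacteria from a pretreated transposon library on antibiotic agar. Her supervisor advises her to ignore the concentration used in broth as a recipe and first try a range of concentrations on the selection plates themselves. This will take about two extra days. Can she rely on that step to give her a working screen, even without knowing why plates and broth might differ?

Yes, she can rely on it to set the dose, provided that the trial plates reproduce the screen. It works without an explanation because the agar, antibiotic, pretreatment and inoculum are all present, and whichever of them matters is included in the result.

The failure it prevents is severe. In *Bacillus subtilis* DB430 ΔlipA, 2 mM diamide only delays the unshocked parent in broth, yet a heat-shocked library on LB-kanamycin agar gives no colonies within 40 hours at 400 µM. Single colonies appear at 200 µM, while 100 µM admits poorly tolerant satellites. Calibration on plates locates this narrow window. Other strains and oxidants have their own unknown ratios, so dividing the broth dose by ten is no substitute.

To calibrate, pour fresh selection plates at the broth dose and at five successive halvings, along with an oxidant-free control. Pretreat the real library and spread it at the screening inoculum. Read the plates after 16, 24 and 40 hours, looking for sparse, discrete colonies. Universal overgrowth calls for higher doses, and growth on the control alone calls for lower ones. An abrupt change from overgrown to empty calls for intermediate doses. An empty control means that viability must be fixed first.

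What calibration delivers is a plate from which candidates can be picked. It does not make each candidate a tolerant mutant, and in the *Bacillus* system most do no better than the parent in broth. Every pick therefore needs a liquid retest beside three parental wells. A workable rule is to keep clones that reach OD600 0.5 more than one standard deviation ahead of the parental mean, and then to rebuild them as clean deletions to exclude secondary mutations.

The student should spend the two days, screen at the dose that gives well-separated colonies, and carry forward only the clones that pass the retest.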